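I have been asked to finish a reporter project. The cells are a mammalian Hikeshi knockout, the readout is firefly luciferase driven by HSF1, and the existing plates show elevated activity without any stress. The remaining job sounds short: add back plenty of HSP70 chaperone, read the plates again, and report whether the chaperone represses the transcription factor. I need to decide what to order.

I should order Hsc70 with a classical nuclear localization signal and make that my test construct. It can enter through importin-α/β, so it has no need for Hikeshi.

Could a large dose of ordinary Hsc70 do the job by leakage? I have to think about where most of it ends up. HSF1 is mainly in the nucleus, while the extra chaperone would sit in the cytoplasm with firefly luciferase, one of its clients. Light scales with both enzyme production and enzyme survival. If production continues and survival improves, the wells get brighter. So my prediction for ordinary Hsc70 is an increase.

I'll titrate untargeted and export-tagged versions as controls, image all three, and include Hikeshi restoration. Parallel wells with constitutive firefly luciferase will supply the denominator at each dose. Before writing "repression," I want HSPA1A and DNAJB1 transcripts to drop along with the light.

Support for the increase is limited, and the survival explanation hasn't been demonstrated, so I'll let those controls tell me what happens in these cells.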